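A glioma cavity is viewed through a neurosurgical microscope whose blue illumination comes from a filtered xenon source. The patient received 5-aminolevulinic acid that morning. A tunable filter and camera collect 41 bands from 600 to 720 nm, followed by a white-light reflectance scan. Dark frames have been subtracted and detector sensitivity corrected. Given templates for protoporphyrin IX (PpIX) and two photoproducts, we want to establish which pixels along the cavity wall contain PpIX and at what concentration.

Begin with the light reaching one pixel. It comprises porphyrin emission, autofluorescence U(λ), and lamp light L(λ) transmitted by the imperfect excitation filter and reflected by the wall. Because L is real light that appears only with the lamp on, neither dark subtraction nor sensitivity correction removes it.

Set x = (λ − 660)/60 and approximate the smooth terms as U ≈ u₀ − u₁x and L ≈ l₀ + l₁x, with u₁ and l₁ positive. Summing gives

F = a·PpIX + c₁P₁ + c₂P₂ + b₀ + b₁x, where b₁ = l₁ − u₁.

Emission cannot be negative, so constrain a, c₁ and c₂ accordingly. However, b₁ is a difference between two quantities, either of which may be larger. **It must be fitted without a sign constraint.** Leave b₀ free too.

Suppose we demanded b₁ ≤ 0 where leakage dominates. The slope would stick at zero. Ignoring photoproducts, a would shift by b₁·cov(PpIX, x)/var(PpIX), taken across bands. The main peak near 635 nm lies at negative x, making this shift negative, while the unfitted ramp inflates the residuals. This bias is a deduction, so measure it by refitting blanks with known signals added.

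Linearity is also an assumption. Test it on normal brain, specular highlights and PpIX-free phantoms, adding curvature or measured leakage only for patterned residuals.

Five coefficients leave 36 degrees of freedom, so s² is the residual sum of squares divided by 36. For design matrix A, the 99.99% half-width is h = t·√[s²(AᵀA)⁻¹]ₐₐ, with t ≈ 4.4. Opacity max(0, 1 − h/a), defined as zero at a = 0, then reflects each pixel's own evidence. A universal cutoff cannot, since blood strongly changes sensitivity.

Finally, tissue attenuates both excitation and emission. Compensate empirically with a/(Rx·Rm^p), using calibrated reflectances at 465–485 and 625–645 nm respectively. Derive p, correction limits and scale from realistic phantoms, distrusting results under about 1% blood. Verify against a contact probe and against dilutions, requiring contrast-to-noise above three relative to matched blanks. None of this establishes histological accuracy.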